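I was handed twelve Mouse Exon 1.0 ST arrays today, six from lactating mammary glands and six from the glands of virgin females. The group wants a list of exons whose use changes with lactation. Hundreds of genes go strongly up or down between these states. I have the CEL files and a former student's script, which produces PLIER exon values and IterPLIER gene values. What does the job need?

I need the splicing index, SI = ΔE − ΔG, the exon's log2 change minus its gene's. Expression cancels only if both estimates respond equally to it, so the script won't do. IterPLIER changes tend to exceed PLIER changes, and I would find false skipping in induced genes and false inclusion in repressed ones. Stricter p-values wouldn't rescue me.

I'll run `apt-probeset-summarize -a rma` twice, with core probesets (`-s`) and then core meta-probesets (`-m`). Both outputs are already log2. The exon run also gets `-a dabg` with antigenomic background probes, and "present" will mean p < 0.05 in at least three of a group's six arrays. I'll keep uniquely hybridizing exons present in either group, from genes with at least half their exons present in both. Then I'll test per-mouse exon minus gene values between groups.

Before sharing anything, I'll plot SI against ΔG, expecting a correlation near zero. RMA isn't proven more accurate for individual exons, so the group should confirm its favorites by RT-PCR.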